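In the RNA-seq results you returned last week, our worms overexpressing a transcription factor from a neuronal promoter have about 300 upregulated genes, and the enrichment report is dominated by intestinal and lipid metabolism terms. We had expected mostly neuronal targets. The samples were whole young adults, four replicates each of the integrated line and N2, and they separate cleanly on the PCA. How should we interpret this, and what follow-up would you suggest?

I'd read these mostly as indirect or strain effects for now. Neurons contribute little of a whole adult's RNA, so their targets are easily missed, while the intestine is large and responsive. Clean PCA separation shows that the strains differ, but not why.

I'd check these explanations in order:

1. Stage or feeding may differ. A few hours' delay in young adults shifts yolk and lipid genes considerably. Check vitellogenin, collagen and oogenesis genes in the existing data, or estimate age with RAPToR, then compare growth and pumping.
2. The line itself may be responsible, through its insertion site, marker or background mutations. Outcross it four to six times, and test an independent line and a marker-only control.
3. The transgene may leak in the intestine, which is common with the unc-54 3′ UTR. Look by smFISH or a fluorescent tag, and see whether intestine-specific RNAi against the factor removes the signature. If it does leak and you kept the gene's native introns, they may also carry gut enhancers, so rebuild from cDNA with synthetic introns and another 3′ UTR, then recheck.
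4. Neurons may really be signalling to the gut. If the effect survives those controls, test its dependence on unc-31 for neuropeptides and unc-13 for synaptic release.

Start with the staging analysis, then use qPCR of five to ten top genes in carefully matched animals for the other tests. For direct neuronal targets, sequence sorted neurons or nuclei, ideally after brief induction, and pair that with neuron-specific targeted DamID.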